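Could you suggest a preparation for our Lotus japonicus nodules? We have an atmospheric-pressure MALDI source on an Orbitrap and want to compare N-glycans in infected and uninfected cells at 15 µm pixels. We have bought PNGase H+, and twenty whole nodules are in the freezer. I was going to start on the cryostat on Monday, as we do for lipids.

Keep those nodules whole, fix them for 24 hours in 10% formalin and process them into paraffin. Unfixed sections may lose their glycoproteins or leave the glycans out of reach, which no ion source can remedy. Cut at 7 µm, remove the wax, rehydrate, and steam in citraconic buffer (about pH 3, 30 minutes). Skip the water exchange and desiccate before spraying, since your enzyme needs acid. This advice rests on little evidence and has not held in every lab, so look for on-tissue glycans in one nodule before committing the others.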